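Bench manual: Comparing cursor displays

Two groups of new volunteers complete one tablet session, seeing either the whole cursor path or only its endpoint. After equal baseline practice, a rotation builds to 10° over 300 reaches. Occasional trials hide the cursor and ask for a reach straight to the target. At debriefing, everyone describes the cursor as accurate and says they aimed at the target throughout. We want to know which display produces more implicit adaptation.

Hidden-cursor probes mislead when one condition involves more deliberate aiming and some of it persists on probe trials, as can happen early in relearning a large rotation. These volunteers never noticed the gradual shift and always aimed at the target. They had no strategy to carry over, so use the standard analysis.

1. Subtract each person's baseline hand angle at each target from the probe angles. This removes habitual directional biases.

2. Count movement opposite to the rotation as positive, so that larger values always mean more adaptation.

3. Average each person's probes within a window chosen beforehand. Use the same trials in both groups, because the rotation grows during the session.

4. Confirm that pauses before probes were similar, since adaptation fades during a wait.

5. Compare the groups with a two-sided test and a confidence interval, because either display could produce more adaptation.

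Report the difference as an effect of display on implicit adaptation. Both groups had one exposure and equal prior practice, so no extra control for washout is needed.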